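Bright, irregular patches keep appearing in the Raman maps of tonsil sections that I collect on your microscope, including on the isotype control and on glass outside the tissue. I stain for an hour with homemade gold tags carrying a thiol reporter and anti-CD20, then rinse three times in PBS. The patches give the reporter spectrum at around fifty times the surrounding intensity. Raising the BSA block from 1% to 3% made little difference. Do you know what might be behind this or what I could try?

These are most likely tag aggregates that settle during staining. Clumped gold is far brighter than single particles, and would explain the patches on glass and isotype, and why extra BSA didn't help.

To find the source, compare your stock with tags left for an hour in staining buffer, using UV-Vis or DLS. Look for a long-wavelength shoulder or larger size.

- If the stock is aggregated, conjugation or pelleting is the likely cause. Use gentler wash spins, and just before staining, spin at about 200 g for three minutes and use the supernatant. If fresh batches still clump, check the reporter. Thiophenols with an electron-donating para group (amino, hydroxy, methoxy) can leave citrate gold with too little charge to stay dispersed, so try the nitro or cyano version.
- If they only clump in buffer, the coating isn't protecting them from salt. Reduce the reporter and backfill with about 10 µM 5 kDa methoxy-PEG-thiol after the antibody.
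- If both look fine, tags may be drying onto the slide. Use a humid chamber and keep the section covered.

For the next run, I'd pre-spin, dilute in 1% BSA with 0.05% Tween 20, and wash three times for five minutes in PBS-Tween with agitation. Include a tissue-free slide as a quick check. If patches persist, try a 0.22 µm low-binding filter or remake the tags. Success should look like bright B-cell follicles with a quiet isotype.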